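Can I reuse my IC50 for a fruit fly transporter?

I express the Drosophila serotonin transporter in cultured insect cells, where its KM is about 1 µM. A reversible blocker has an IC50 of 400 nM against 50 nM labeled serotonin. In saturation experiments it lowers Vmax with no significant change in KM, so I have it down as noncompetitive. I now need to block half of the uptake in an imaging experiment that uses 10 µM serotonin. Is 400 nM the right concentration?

Curves like yours can arise when a blocker binds both faces of the transport cycle but favors the inward-facing state. If the return step is slowest, serotonin drives transporters into that state and strengthens inhibition. KM does fall, but the weak uptake remaining often gives an estimate too noisy to show it. Your 400 nM could therefore be roughly three times what you need.

Run full blocker titrations side by side at 0.05, 1 and 10 µM serotonin, with identical preincubation and uptake kept linear. Divide the IC50 at 0.05 µM by the IC50 at 10 µM, and put a confidence interval on the ratio. A narrow interval around 1 supports your label. An interval wholly above 1 reveals an uncompetitive component, and one below 1 points to a competitive component. For imaging, use the value measured at 10 µM.

The size of this effect is known from very few compounds, and the fly protein may have a different slow step. Until your titrations are done, write "apparently noncompetitive."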